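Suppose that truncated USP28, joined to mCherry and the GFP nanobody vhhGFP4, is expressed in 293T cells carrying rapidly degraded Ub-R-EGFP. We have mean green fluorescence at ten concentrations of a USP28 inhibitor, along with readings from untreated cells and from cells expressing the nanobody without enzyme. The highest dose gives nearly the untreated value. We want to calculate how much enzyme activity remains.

Most people would subtract the nanobody-only reading, N. But write fluorescence approximately as F = D + aC, where D is the catalytically dead fusion's signal, C the catalytic contribution and a the remaining fractional activity. Subtraction leaves (D − N) + aC. Tight tethering stabilizes the reporter without catalysis, so D exceeds N, C is tiny and F barely follows a. Subtracting D cannot enlarge C.

Instead, weaken vhhGFP4 with R35Q, lowering D while preserving recruitment. Confirm that active and dead fusions separate at matched mCherry, repeat the titration, and estimate a = (F − D)/(F(untreated) − D).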